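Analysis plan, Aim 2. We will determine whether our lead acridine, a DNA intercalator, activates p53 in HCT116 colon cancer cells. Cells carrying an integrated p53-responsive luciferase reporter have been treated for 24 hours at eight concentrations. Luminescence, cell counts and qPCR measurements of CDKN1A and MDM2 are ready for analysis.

Agreement between these assays will not establish p53 activation. Nucleosome-destabilizing intercalators, including doxorubicin, can activate integrated reporters without p53, and at least one similarly induces endogenous targets. We will therefore repeat both assays in matched wild-type and p53-knockout cells. Etoposide, which damages DNA without evicting histones, should activate only the wild-type reporter. We will call the acridine response p53-dependent if knockout abolishes it, and report persistent induction as a p53-independent component. Because findings differ among laboratories, this comparison must decide the matter for our cells. Until then, dependence remains untested.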